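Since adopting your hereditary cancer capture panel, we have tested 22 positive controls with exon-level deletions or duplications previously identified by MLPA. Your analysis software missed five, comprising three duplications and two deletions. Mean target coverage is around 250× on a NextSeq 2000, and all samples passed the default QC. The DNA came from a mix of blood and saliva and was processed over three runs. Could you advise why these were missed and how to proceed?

Five misses in 22 needs investigating, and the likeliest cause is a poorly matched reference set. Depth-based calling compares each sample with others, so mixing blood, saliva and runs adds noise that default QC can miss, even at 250×. Controls with overlapping events can also mask each other if used as references. Please reanalyse against normals matched for sample type and processing, ideally 20 to 30, excluding known positives and relatives.

The next possibility is that small events fell below the calling threshold, particularly single-exon duplications. Finally, some targets are inherently difficult, including GC-rich first exons and genes with pseudogenes, such as PMS2.

To distinguish these, inspect the unfiltered calls and exon ratios, expecting about 0.5 for deletions and 1.5 for duplications. Scatter across the sample suggests reference mismatch or poor DNA, which may need re-extraction. A clear shift without a call points to thresholds, which can be relaxed and revalidated. Low coverage or mapping quality in every sample indicates a target needing a separate assay. If a well-covered exon sits at 1.0, check for a variant under the MLPA probe, which can mimic a deletion.

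Please send us the five BAMs, MLPA results, sample types, run assignments and software version. Continue using MLPA for clinical copy number reporting until the revised analysis passes validation on independent positives.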